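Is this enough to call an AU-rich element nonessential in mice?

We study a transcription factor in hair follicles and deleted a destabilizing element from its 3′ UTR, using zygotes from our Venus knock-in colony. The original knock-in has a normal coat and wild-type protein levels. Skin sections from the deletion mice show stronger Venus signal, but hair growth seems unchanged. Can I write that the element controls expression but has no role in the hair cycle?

Your deletion exists only on the Venus allele, so all the surplus protein is tagged. A fusion can be plentiful and sustain a normal coat while being too weak to cause an overexpression phenotype.

Keep the Venus expression data, but make the same deletion in untagged zygotes, because breeding won't practically separate such close edits. Base your hair-cycle claim on those mice versus unedited controls, scoring the tagged pair alongside. Comparable mRNA increases with stronger untagged defects would implicate Venus. How often this happens is unknown, so limit your claim to the fusion until you have checked.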